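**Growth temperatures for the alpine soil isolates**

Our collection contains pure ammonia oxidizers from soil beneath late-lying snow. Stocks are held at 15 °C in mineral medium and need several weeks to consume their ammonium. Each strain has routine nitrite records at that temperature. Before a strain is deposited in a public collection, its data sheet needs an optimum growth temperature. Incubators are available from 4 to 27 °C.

Most people would first run one batch per incubator and choose the quickest. That can select a temperature at which the strain later fades.

1. Book incubators for a year or more, because the coldest cultures are extremely slow.
2. Start triplicates in 1 mM ammonium with a 20% inoculum from one stock at 600–700 µM nitrite. Measure day-zero nitrite to establish carryover.
3. Use 2–3 °C spacing around and above 15 °C, since sustainable and harmful temperatures can lie close together.
4. Sample warm bottles twice weekly and cold ones every two to four weeks. Fit ln(nitrite) against time over the exponential phase. Record final nitrite to expose stalling.
5. **Continue the quickest treatment, its neighbors and the 15 °C control through at least three passages**, keeping transfer nitrite and dilution constant. Each passage allows only about 2.3 doublings, and deterioration can outlast the second.
6. Exclude treatments whose rate or yield keeps falling against the control, extending doubtful ones. Enter the fastest stable temperature on the sheet, because recipients must be able to maintain the strain there.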